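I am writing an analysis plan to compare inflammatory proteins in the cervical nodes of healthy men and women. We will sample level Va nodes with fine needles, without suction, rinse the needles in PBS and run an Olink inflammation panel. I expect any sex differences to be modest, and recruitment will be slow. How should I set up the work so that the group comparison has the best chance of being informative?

Settle which rinse you will assay before choosing a statistical model. The first pass is the tempting choice because it seems cleanest. With your nodes and assay, though, the first flush of the second pass gives higher protein signal and tighter agreement among donors. That matters when you are looking for a modest difference in few people. Nor is the signal simply stray blood, because a needle of blood processed identically gives less.

1. Under ultrasound, make two passes into the same node, using a fresh 23G needle each time and letting it fill by capillary action.

2. Flush each needle four times with 1 mL of ice-cold PBS, collecting every flush in its own tube. Later flushes are weaker, so combining them would dilute your best sample.

3. Write down the color of each aspirate. It is not yet known whether red and clear samples perform alike, so judge a red tube against its blood control instead of excluding it on sight.

4. Fill an identical needle completely with the participant's finger-prick blood and flush it in the same way.

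5. Spin all tubes at 400 g for 5 minutes and freeze the supernatants separately at −80°C. If you want the node cells, you can pool those.

6. Assay the first flush of the second pass and the first flush of the blood needle. Keep each person's pair on one plate, and balance men and women across plates.

7. Compare each target with matched blood. A protein that reads no higher in the aspirate should not be assigned to the node, even if it differs by sex. Expect more scatter between donors for scarce proteins.

Describe your findings as differences in aspirate protein levels, since the puncture might release proteins that cells were not secreting. Then run the sex comparison on the second-pass values for targets that exceed blood, correcting for multiple testing.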